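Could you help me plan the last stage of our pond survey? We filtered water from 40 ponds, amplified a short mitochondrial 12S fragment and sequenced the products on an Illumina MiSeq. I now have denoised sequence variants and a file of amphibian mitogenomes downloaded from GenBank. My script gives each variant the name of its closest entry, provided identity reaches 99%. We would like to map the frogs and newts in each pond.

Check the reference file before running the script. One wrongly named mitogenome could put the wrong animal in every pond where that variant occurs, even at 100% identity.

1. Write down all regional amphibians, including introduced species and synonyms, and mark those lacking your 12S fragment. Their DNA could take another name without any competing match.
2. Add several independently identified vouchers per species, sequencing archived tissue where necessary.
3. Extract the stretch between your primers from every record, align these with your variants and infer a bootstrapped maximum-likelihood tree. Genome length does not vouch for this stretch.
4. Quarantine entries that join another species or lie far from their own. Look especially for variants that match one entry perfectly but differ widely from its namesakes.
5. Derive your threshold from the gap between verified within-species and between-species distances, calculated as mismatches divided by compared sites. Where there is no gap, report a species group.
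6. Run known samples absent from the file through the script, and keep surprising detections provisional until another marker and a field identification support them.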